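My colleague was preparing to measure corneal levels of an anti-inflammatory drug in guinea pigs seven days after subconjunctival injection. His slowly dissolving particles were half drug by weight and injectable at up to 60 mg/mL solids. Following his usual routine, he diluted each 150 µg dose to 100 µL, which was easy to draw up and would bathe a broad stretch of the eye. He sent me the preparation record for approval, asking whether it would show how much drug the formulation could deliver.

My review advised changing the volume first, because this preparation could understate delivery severalfold. A broad bleb offers more absorption area, but it may also expose the particles to more conjunctival blood vessels and lymphatics, and it may leak back through the puncture. With slowly dissolving particles, the same dose kept compact can leave more drug in the cornea a week later.

His minimum volume is the dose divided by the product of loading and maximum solids concentration, or 150 µg/(0.5 × 60 µg/µL) = 5 µL. He should resuspend just before dosing and assay practice shots, since settling and dead space matter at that scale. He should then place the depot anteriorly, near the cornea, and record any reflux.

Support for this advice is limited, the mechanism is unproven, and it may not carry over to his formulation. He can check by keeping a 100 µL group with identical drug and excipient masses, varying only the saline. The assay must be sensitive enough for the lower levels expected in that group.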